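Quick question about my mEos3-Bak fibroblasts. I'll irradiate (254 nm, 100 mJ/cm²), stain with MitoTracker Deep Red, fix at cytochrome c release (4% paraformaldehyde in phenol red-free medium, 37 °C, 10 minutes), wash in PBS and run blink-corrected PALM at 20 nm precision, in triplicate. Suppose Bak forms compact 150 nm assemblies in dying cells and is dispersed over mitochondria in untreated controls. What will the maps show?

The main thing to weigh is whether paraformaldehyde could rearrange Bak. Formaldehyde links groups that are already nearly touching, and although membrane proteins can retain some mobility after a short fixation, misleading you would require gathering dispersed Bak into 150 nm bodies or dismantling large, stable oligomers. Neither is likely with warm 4% fixative, and general fixation-induced clustering would also appear in your untreated cells. Amino acids in the medium consume some formaldehyde, but they total roughly 10 mM against about 1.3 M fixative.

Repeated blinking of mEos3 can also mimic clusters. However, you are correcting for it, and any remainder would produce sparse spots roughly 50 nm wide, easily distinguished from densely populated 150 nm assemblies.

Your maps should therefore show compact Bak clusters about 150 nm across on the mitochondria of cells that have released cytochrome c, and dispersed localisations over mitochondria in untreated controls. Your 20 nm precision will soften the edges and broaden the clusters only slightly, to roughly 160 nm. Any irradiated cells that have not yet reached release should resemble the controls.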